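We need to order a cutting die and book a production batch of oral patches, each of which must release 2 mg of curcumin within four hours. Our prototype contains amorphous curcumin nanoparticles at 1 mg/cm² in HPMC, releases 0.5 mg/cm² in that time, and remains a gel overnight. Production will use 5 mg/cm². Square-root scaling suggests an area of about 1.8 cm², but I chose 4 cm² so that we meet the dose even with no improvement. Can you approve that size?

Delay the order until you have measured release at 5 mg/cm². Your margin assumes that released mass cannot decrease, but it can. Concentrated amorphous particles probably supersaturate the slowly disintegrating gel and leave precipitated drug inside. If only 3% escapes, your patch supplies 5 × 4 × 0.03 = 0.6 mg. That is a planning figure based on limited in vitro evidence, so settle it with a small batch.

Cast the production loading in both HPMC and hydroxypropyl starch, with your prototype as the control. Record disintegration times and full release curves, using low calibration standards and enough medium to avoid saturation.

If the stronger HPMC film delivers less, pursue the faster-disintegrating starch, which may release most of its payload. Do not spend the schedule on plasticizers or small polymer additions, which are unlikely to recover the dose.

Then calculate the area as 2 mg divided by the measured four-hour release in mg/cm². Confirm content uniformity and storage crystallinity before booking production, since both can be weak points in heavily loaded starch films.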